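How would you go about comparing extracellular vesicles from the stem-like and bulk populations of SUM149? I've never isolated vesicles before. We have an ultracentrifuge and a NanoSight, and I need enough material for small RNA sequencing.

I would use differential ultracentrifugation on medium from three or more independent sorts. Pilot it on unsorted cells through to library preparation first, because yield will set your scale.

1. Sort the stem-like fraction, for example CD44-high/CD24-low with EpCAM in the panel, alongside mock-sorted bulk cells. Expand minimally and restain at harvest, since SUM149 fractions can drift substantially within a week.

2. Start with four to six 15 cm dishes per population, giving roughly 80 to 120 ml. At 60 to 70% confluence, wash twice with PBS and collect for 24 to 48 hours in serum-free F-12 with the usual insulin and hydrocortisone, because serum contributes its own RNA. Count cells at harvest, aiming for about 95% viability.

3. Spin at 300 g for 10 minutes, 2,000 g for 20 minutes and 10,000 g for 30 minutes, all at 4°C, keeping the supernatant each time.

4. Pellet at 100,000 g for 90 minutes, wash in filtered PBS and repeat. Mark the expected pellet position, as it is often invisible, and resuspend in 50 to 100 µl. Have an experienced user check tube filling and balancing.

5. Dilute an aliquot to 20 to 100 particles per frame on the NanoSight. Record five 60-second videos with fixed settings and report particles per cell.

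6. Blot for CD9 or CD63, TSG101 and calnexin, which should be depleted. Add electron microscopy for publication.

7. Extract with miRNeasy Micro and use a low-input small RNA library kit, ideally with unique molecular identifiers. Expect nanograms at best, too little for a NanoDrop. Prepare libraries together and aim for about 10 million reads each.

Carry unconditioned medium through as a blank, and sequence the donor cells too, so you can distinguish selective export from differences in expression. Confirm key hits by RNase protection with and without detergent.

If yield is poor, pool sorts rather than expanding longer. If preparations are dirty or aggregated, switch to 100 kDa ultrafiltration followed by size-exclusion chromatography.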